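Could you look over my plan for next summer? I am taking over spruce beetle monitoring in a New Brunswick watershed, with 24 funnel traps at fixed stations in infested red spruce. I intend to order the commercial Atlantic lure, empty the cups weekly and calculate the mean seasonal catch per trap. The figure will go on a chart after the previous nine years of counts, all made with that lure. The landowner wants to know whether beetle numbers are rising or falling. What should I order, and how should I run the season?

Order the Atlantic lure, as you intended.

Lure choice does need rethinking when the aim is to collect as many spruce beetles as possible. In infested New Brunswick stands, MCOL, seudenol and spruce terpenes bring several times as many into funnel traps as the Atlantic combination of frontalin, seudenol and terpenes. Your number, however, will sit beside nine years of Atlantic lure counts. You need the same measure as before, and the beetles you leave uncaught cost you nothing. A change of bait could make a steady population appear to have multiplied.

I would run the season this way.

1. Check the old records for the lure's components and release rates, and confirm that the supplier's current product matches them.
2. Use the same 24 stations, trap model, hanging height and collecting cups. Note any station where cutting or windthrow has altered the surroundings.
3. Put the traps out before flight begins and cover the same part of the season as in earlier years. Replace lures on the established schedule.
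4. Empty the cups weekly, recording any days lost to fallen or damaged traps.
5. Identify the beetles before counting them. Eastern larch beetle comes to these traps too, and can form about a quarter of the *Dendroctonus* catch. Check that the earlier totals were sorted in the same way.
6. Calculate the mean seasonal catch per trap, handling gaps as your predecessor did. Plot it with the variation among stations, and look at whether most stations move in the same direction.

Should the programme ever want a different lure, the two would first have to be calibrated side by side, with the Atlantic lure kept in service meanwhile. The landowner's question calls for none of that. Bait all 24 traps as before and add your result directly to the chart.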